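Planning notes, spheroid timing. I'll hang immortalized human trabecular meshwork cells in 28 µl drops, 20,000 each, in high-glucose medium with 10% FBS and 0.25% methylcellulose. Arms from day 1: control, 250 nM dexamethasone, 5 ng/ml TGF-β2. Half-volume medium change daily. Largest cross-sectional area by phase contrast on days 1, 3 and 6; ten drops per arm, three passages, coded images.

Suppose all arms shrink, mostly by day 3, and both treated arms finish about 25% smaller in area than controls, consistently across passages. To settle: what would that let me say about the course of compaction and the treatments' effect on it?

An area 25% smaller corresponds, for similarly rounded spheroids, to a diameter about 13% smaller and a volume about 35% smaller. For cell death to explain this, both treatments would have to remove roughly a third of the material relative to controls.

At a few picolitres per cell, each spheroid would be roughly 400 to 550 µm across, so some central hypoxia and death are possible. However, each drop starts with about 700 nmol of glucose against a rough daily demand of 50 to 150 nmol, and is fed daily. Core stress would affect all arms, particularly the larger controls, and dead cores tend to retain bulk. Neither dose is ordinarily toxic to these cells, whereas both agents promote actin reorganization and contractility. Early shrinkage that then slows also fits cells drawing together. Death is therefore unlikely to dominate.

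The results would support saying that the spheroids compact mainly between days 1 and 3, change less through day 6, and finish about 25% smaller in cross-sectional area with dexamethasone or TGF-β2, consistent with enhanced compaction. Three time points would not give a precise rate, and attributing the effect specifically to contraction, matrix remodelling or altered proliferation would require separate measurements.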